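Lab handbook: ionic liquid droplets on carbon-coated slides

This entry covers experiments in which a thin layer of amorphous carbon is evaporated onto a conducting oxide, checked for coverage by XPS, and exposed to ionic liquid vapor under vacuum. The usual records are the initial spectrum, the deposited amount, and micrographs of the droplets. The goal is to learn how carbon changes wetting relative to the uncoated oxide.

1. Prepare coated and bare slides at 25, 50, 100, 150, and 200 monolayers, keeping one of each undosed. The liquid can lift or push aside evaporated carbon, so you need to find how much the coating tolerates.

2. **Inspect the coating after dosing, before measuring any droplet.** This step matters most, because the initial spectrum cannot reveal later damage. Search gaps and pinholes by SEM at 20,000–100,000× for oxide grains, pulled-back carbon, and tiny droplets among large ones.

3. Scan doubtful areas by AFM. A step matching the coating thickness points to an opening. A missing oxide signal in repeat XPS settles nothing, because liquid can hide it.

4. Reject damaged areas and coating edges, where liquid can creep underneath. Use separate bare controls, since droplets beside a coating can be enlarged.

5. Compare surfaces at one dose below the onset of damage. For 20 nm of carbon on indium tin oxide, expect openings by about 200 monolayers with imidazolium bistriflimides and 100 with a short-chain triflate. These guides rest mainly on qualitative imaging, so establish your own limit for each system.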